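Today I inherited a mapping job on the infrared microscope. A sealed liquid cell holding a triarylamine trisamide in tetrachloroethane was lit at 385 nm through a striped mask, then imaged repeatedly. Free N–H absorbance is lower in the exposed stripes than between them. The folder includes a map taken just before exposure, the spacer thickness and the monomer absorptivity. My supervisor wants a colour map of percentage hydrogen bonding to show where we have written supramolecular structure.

A quick conversion would paint oxidised regions as assembled ones. Light in this solvent can generate radical cations, and a few percent can disturb the spectra of a much larger share of molecules, apparently through mixed-valence association. My stripes could therefore appear without any extra hydrogen bonds, and removing the radical percentage would not rescue them.

I will still compute 1 − A/(cℓε) at each pixel from free N–H area, total concentration, spacer thickness and integrated monomer absorptivity. The earlier map estimates bonding. The later maps and their differences from it get legends reading "maximum possible".

Next I will map 1566 and 3200 cm⁻¹ as oxidation markers, separately from the stack bands at 3290 and 1655 cm⁻¹. Those assignments rest mainly on kinetics in a narrow set of compounds, so I should check ours against 820 nm absorption and EPR over time.

Radicals can diffuse between stripes, so I need a separate, equally aged dark cell. I will only describe written assemblies if the stack bands outgrow that cell and prompt scattering on similarly exposed solution agrees.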